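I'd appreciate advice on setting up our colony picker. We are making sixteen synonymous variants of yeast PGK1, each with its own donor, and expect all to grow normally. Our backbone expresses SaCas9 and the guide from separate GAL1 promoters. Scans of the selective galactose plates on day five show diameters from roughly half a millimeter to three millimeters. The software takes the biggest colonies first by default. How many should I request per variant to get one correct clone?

Change the size setting first, so that the robot collects small, well-isolated colonies. Your backbone's paired GAL1 promoters can recombine, apparently freeing cells from the burden of editing without costing them the marker. Ranking by largest diameter therefore enriches for unedited clones, even with synonymous changes.

Genotype twelve small colonies initially, amplifying from outside the donor arms and sequencing clean products, alongside a few large ones to check the gap. With p as the small colonies' edited fraction, request ln(0.05)/ln(1 − p) per variant, rounded up. At p = 0.25, eleven give each variant about a 95% chance, assuming similar efficiencies.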